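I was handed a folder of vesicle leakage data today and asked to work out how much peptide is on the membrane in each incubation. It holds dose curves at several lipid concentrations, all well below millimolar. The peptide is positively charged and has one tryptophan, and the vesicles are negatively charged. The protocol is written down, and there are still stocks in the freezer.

I could fit equal-leakage doses against lipid, but even a perfect line would give only apparent binding. Leakage records irreversible escape, whereas tryptophan reports where peptides are. That may explain why leakage coefficients can come out severalfold higher. Support for that pattern is thin, so I cannot just divide by something.

I need free peptide, F. I will recreate the undiluted incubations without dye, keeping buffer, temperature and duration, then record stirred emission spectra with 280 nm excitation and subtract vesicle blanks.

A log-normal fit to a known concentration in buffer will fix the free band's position and width. Each mixture then gets that band, with adjustable amplitude, plus an unconstrained log-normal bound band. Scaling the reference concentration by the sample-to-reference free amplitude gives F. Bound peptide per lipid is (total − F)/lipid.

I must cover both concentration ranges and interpolate, since the coefficient need not change monotonically. Before trusting anything, I want a blue-shifted bound band, bound amounts between zero and total, and no aggregation by dynamic light scattering.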